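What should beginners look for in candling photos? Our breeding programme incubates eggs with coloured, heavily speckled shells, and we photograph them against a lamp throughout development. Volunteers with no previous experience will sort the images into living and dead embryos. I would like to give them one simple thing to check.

Have them check the edge of the air cell at the blunt end. A crisp edge suggests life, while a fuzzy one suggests infertility or a dead embryo whose contents are breaking down. Don't require veins or wait for a blood ring, because speckled shells can hide both, and living embryos would be marked dead. Young eggs can have fuzzy edges too, so use photos of eggs that later hatched to learn when the edge sharpens. The cue has had little testing across species, so get an experienced candler's confirmation before discarding anything.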